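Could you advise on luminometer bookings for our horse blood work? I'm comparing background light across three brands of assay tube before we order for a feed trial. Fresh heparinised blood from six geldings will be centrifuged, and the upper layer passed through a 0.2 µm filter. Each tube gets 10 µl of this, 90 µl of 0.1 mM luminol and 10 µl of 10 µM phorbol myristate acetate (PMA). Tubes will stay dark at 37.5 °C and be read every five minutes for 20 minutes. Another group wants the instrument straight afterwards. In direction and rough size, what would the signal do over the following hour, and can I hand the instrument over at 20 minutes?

The booking depends on whether anything in these tubes can mount a respiratory burst. The final mixture is 110 µl, containing about 82 µM luminol, 0.9 µM PMA and 9% plasma. That is ample PMA to activate neutrophils, and with cells present a 20 minute window could cut off a substantial part of the response.

However, the sample is the upper layer of centrifuged blood, passed through a 0.2 µm filter. Ten microlitres of whole horse blood would contain some 30,000 to 60,000 neutrophils. Centrifugation removes nearly all of them, and the remainder, at around 10 µm across, cannot pass the filter. Platelets, at 2 to 3 µm, are also retained. PMA works through protein kinase C to assemble the cellular NADPH oxidase, so it has no functioning target here. Small vesicles may pass, but they are not a credible source of a delayed burst.

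The remaining chemistry is weak. Traces of haemoglobin or released myeloperoxidase can catalyse luminol oxidation, but they need a peroxide supply, and nothing added provides a sustained one. Plasma albumin and other antioxidants will further suppress the light. Slow autoxidation will consume very little of the 9 nmol of luminol, so neither a surge nor a collapse from substrate depletion should be expected.

The tubes themselves can phosphoresce after exposure to room light, and this may differ between brands. That afterglow generally fades over minutes in darkness, while 110 µl reaches temperature on a similar timescale. Both effects belong mainly to the early readings, and five time points will show them adequately for a purchasing comparison.

Hand the instrument over at 20 minutes. Over the following hour, the signal should stay near background, flat or drifting slightly downward, probably by no more than a few tens of percent. The exact drift is uncertain, but I am confident that this cell-free plasma will give no PMA-driven rise worth booking extra time for.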